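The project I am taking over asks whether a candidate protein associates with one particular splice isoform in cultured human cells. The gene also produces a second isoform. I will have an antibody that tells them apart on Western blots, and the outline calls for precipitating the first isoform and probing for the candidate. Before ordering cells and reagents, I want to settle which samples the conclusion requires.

I should include cells knocked out for the bait isoform, and probe every pulldown for the second isoform. An antibody can discriminate well on a membrane yet precipitate the other isoform and partner proteins from lysate containing no bait at all. An empty IgG lane would give me no warning. That behavior is established for one PKM2 antibody in CHAPS extracts of HeLa cells, so for my reagent it is something to check.

That makes four pulldowns, run together: antibody and an equal amount of IgG, each with wild-type and knockout lysate. I will blot all eluates and both inputs for the two isoforms and the candidate. The second isoform needs a selective antibody, and I will look for it in the eluates even if I cannot see it in the lysate.

The knockout decides the claim. A candidate still recovered above IgG there might associate with the bait, but I could not say which isoform is responsible. I will make the assignment only if the knockout input contains the candidate and the knockout pulldown loses it.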